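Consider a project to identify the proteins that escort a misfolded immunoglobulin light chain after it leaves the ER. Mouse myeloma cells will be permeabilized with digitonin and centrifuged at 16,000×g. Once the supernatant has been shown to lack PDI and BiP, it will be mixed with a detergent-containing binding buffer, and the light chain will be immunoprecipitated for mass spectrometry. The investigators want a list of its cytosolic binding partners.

A list of cytosolic partners is only as reliable as the location of the bait. Digitonin supernatants prepared at 16,000×g can contain small, cargo-bearing membranes that PDI and BiP fail to reveal. Binding buffer would dissolve them, allowing the antibody to capture light chain that never entered the cytosol, along with its luminal partners.

The extract must therefore be cleared before that buffer is added. Reserve an aliquot, centrifuge the remainder at 100,000×g for 30 minutes at 4°C, and retain both fractions. Blot equal cell equivalents for light chain, Hsp90, PDI, BiP and ERGIC-53. The last is a membrane protein that can expose carryover missed by the ER markers. A satisfactory supernatant keeps Hsp90 and lacks the other three markers.

Large complexes can also sediment, so pelleted light chain is not necessarily enclosed. Where that matters, test it with trypsin, with and without detergent, alongside purified light chain. Enclosed protein is digested only when detergent is present.

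If appreciable bait pellets, immunoprecipitate from the cleared supernatant and report the hits as partners of the soluble extracted pool.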